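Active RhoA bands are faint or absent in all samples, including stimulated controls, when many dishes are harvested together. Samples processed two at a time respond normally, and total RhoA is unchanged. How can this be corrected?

The likeliest cause is GTP hydrolysis while lysates wait for the rest of the batch. GAPs remain active after lysis, so active RhoA disappears while total RhoA stays constant. Keep harvesting in pairs and remove the waiting.

1. Stagger stimulation so that every dish is lysed at the same interval, since the response can peak and fade within minutes. Leave waiting dishes in the incubator.
2. Rinse with ice-cold PBS, drain thoroughly, and scrape on ice into cold lysis buffer containing protease inhibitors and 10 mM magnesium chloride.
3. Clarify for one to two minutes at about 10,000 g at 4 °C. Reserve a little for protein assay and total RhoA, then snap-freeze single-use aliquots in liquid nitrogen, ideally within five minutes of lysis.
4. Thaw quickly in small sets, equalize protein using the values already measured, and add rhotekin beads immediately. Rotate for 45 to 60 minutes at 4 °C and wash promptly, with controls in every set.

To confirm the cause, split one stimulated lysate, freezing half immediately and holding half on ice for your usual batch delay. If both give strong bands, suspect stimulation timing or slow bead washes instead. If freezing itself costs signal, put each fresh pair straight onto beads on a staggered schedule.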